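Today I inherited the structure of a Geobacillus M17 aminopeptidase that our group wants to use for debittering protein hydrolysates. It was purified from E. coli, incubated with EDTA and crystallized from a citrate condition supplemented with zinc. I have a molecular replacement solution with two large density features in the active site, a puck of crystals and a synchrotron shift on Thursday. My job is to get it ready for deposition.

My instinct is to place two zincs, but that only records what we added. An enzyme of this family can carry manganese from its expression host in both positions, even after chelation. The evidence is too sparse to give odds, so Thursday has to settle it.

Could refinement warn me? Probably not, since a wrong zinc would settle near 0.8 occupancy and I would blame the citrate. A big anomalous peak around 1 Å would fit either metal too.

I will back-soak a crystal and look for fluorescence at 5.90 keV for manganese and 8.64 keV for zinc. Above all, I need that same crystal measured on each side of the zinc edge, at 0.98 and 1.305 Å, with Friedel mates unmerged. Both anomalous maps get the same model phases and resolution limit, with sulfur peaks as my yardstick.

A long-to-short peak ratio near 0.2 means zinc. A ratio near 1.6 supports manganese if the spectrum agrees, and anything between could be a mixture. Only then will I finish refining, with a separate occupancy for each site.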